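An experiment that keeps running can erase its own early result. Consider monkey blood cells responding to inactivated virus. We detect their interferon by blocking its export and staining what builds up. In sooty mangabeys the burst is brief, so a late block can make responding cells look silent.

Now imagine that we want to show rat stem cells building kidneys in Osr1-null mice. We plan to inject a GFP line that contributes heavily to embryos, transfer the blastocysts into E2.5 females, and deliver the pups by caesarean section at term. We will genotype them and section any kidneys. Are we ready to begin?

Again we would arrive after the evidence had gone. The escaped interferon has its counterpart in embryos that make kidneys and then die. It happens that rescue needs some 30–40% rat cells in the tail, and that such embryos reportedly perish by about E14.5, probably from heart defects. At term, we would wrongly conclude that rescue never occurs.

We cannot trap this result with a drug, but we can take the organ out. So collect at E13.5, measure each tail by flow cytometry, and read kidney number against chimerism and genotype. Then let the nephrons develop in culture, on filters in DMEM with 10% serum, for five to seven days.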